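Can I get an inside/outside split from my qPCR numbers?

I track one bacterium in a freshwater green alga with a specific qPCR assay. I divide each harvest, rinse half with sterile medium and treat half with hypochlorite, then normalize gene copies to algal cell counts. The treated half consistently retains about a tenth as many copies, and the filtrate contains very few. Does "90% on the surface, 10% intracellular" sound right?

Those measurements cannot give you that split. Your assay counts the DNA that remains amplifiable after treatment. If hypochlorite damages bacterial DNA inside the alga, internal bacteria get scored as external. And if the organism multiplies inside but has a more numerous extracellular stage, a large loss would disguise an intracellular way of life. Absolute counts and repeatable harvests resolve neither issue.

Say instead that the bacterium is closely associated, on the strength of rinsed cells versus filtrate, and that its location is unresolved. Give copies per alga for both halves, and name surface attachment along with the two possibilities above.

Then look at rinsed, unbleached cells by fluorescence in situ hybridization, using a probe for your bacterium and an antisense control. Score plenty of cells in orthogonal confocal views, and add transmission electron microscopy if it is available.

Do not try to adjust the 10% upward. Internal DNA damage is still a hypothesis resting on sparse evidence, and it may vary with host and wash strength. Your bacterium could also simply be attached.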